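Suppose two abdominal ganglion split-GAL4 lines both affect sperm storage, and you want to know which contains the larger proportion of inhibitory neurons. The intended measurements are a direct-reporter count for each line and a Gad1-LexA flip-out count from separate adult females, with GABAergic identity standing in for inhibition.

1. Do not rank the lines by Gad1 count over parent count. Transmitter intersections can total nearly twice the parent, as they do in one female abdominal line, while Gad1 alone looks unremarkable.
2. Add Cha and VGlut intersections for both lines, because comparing the three-way sum with the parent can reveal the mismatch. Report every count separately, with spread and animal number.
3. Stain roughly six ganglia per genotype for reporter, GABA (1:100) and nuclei. Image identically and score blind to keep the comparison fair.
4. Keep GABA-positive and GABA-negative tallies, since not every Gad1 intersection cell stains. Sums that fit within the recounted parent in both classes make nesting credible, though not certain. A clear surplus means dropping the word "subset".
5. In each parent, divide double-positive cells by all reporter-positive cells. This step matters most, because both numbers come from the same labelled population.

Rank the two lines on the fractions from step 5, and call the quantity "GABA-positive".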